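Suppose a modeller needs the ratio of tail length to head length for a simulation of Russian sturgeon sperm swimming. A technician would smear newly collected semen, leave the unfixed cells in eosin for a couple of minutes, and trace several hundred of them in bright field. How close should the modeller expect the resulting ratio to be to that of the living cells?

Most people would divide the two mean lengths and trust the errors to cancel. Here they should expect a ratio that is too low.

Let T and H be the true tail and head lengths. Two minutes of eosin swells these heads, so the recorded length is sH, with s above 1. Tails stain faintly, so the technician traces a fraction f, which is at most 1. The recorded ratio is then (T/H) × (f/s). Both errors push it downward, and tracing more cells removes neither. Five seconds of eosin avoids the swelling but leaves poor outlines and faint tails, and Diff-Quik presents a similar trade-off.

Both lengths must come from a preparation that shows them clearly. Use Spermac in full, with 5 minutes in fixative, 15 minutes of air-drying at 37 °C, and 1 minute each in A, B and C. Wash in tap water after each stain and air-dry. Because fixation may shrink cells slightly, compare about 30 with unstained, unactivated cells in phase contrast, then supply the Spermac ratio to the model.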